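Dear colleague,

Seeing a lipid-polymer membrane leak current where pure lipid seals, you might hastily blame the polymer. But the supporting hole is first oiled, and a mixture containing silicone oil can suit the lipid while making the blend leak, possibly by disturbing its seal. A shared preparation step can thus masquerade as one candidate's flaw. Now to your plan.

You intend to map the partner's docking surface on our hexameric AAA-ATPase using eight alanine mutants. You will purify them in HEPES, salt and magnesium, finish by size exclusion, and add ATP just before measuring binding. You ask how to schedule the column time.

Your proteins, too, will all pass through one preparation, which they may tolerate unequally. Nucleotide-free buffer is your oil, and failed binding your leak. You could draw a residue into the docking surface when its mutant can bind perfectly well.

The membranes have an oil that suits both, but you may have no such buffer. In the one ATPase for which we have evidence, purification with ADP can restore mutant binding or expose hidden defects, yet lowers wild-type yield and binding response. Last-minute ATP doesn't cancel the differences.

So book eighteen runs per round. Halve the cells for all eight mutants and wild type before lysis, and purify with and without 1 mM ADP throughout, including size exclusion. Match final ADP in the assays, compare within each condition, and reserve a second round for independent preparations.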